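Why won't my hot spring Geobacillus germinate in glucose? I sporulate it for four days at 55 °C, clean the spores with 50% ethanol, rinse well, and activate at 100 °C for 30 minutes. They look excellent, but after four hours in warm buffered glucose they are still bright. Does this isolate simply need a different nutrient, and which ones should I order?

Screening more nutrients is the usual move, but it carries the likeliest cause into every new tube: you heated ethanol-treated spores. Either step alone activates Geobacillus, whereas that sequence leaves almost none responding to sugar. Rinsing between them doesn't help, and the mechanism is unsettled.

Make fresh spores and stop after the ethanol step (50%, 25 °C, one hour, four water washes). Or omit ethanol entirely, wash in water, heat for 30 minutes at 100 °C, and transfer to ice. Don't drop both, as the spores need some activation.

Only a few strains have been checked, all in one lab, so confirm it with three independent batches. Run both options alongside untreated spores and your current sequence, at 55 °C with and without 100 mM glucose. Read 100–150 spores per sample by phase contrast at zero and four hours; grey counts as germinated, as does dark. If either option works, keep it and skip the order. Your present spores may also be perfectly viable, so spread some on rich agar before assuming you killed them.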